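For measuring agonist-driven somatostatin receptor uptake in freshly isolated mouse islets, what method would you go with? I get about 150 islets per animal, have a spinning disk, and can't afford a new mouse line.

I'd stimulate intact islets, fix them, and immunostain endogenous SSTR2 with the rabbit monoclonal UMB-1. It's well validated, needs no new mice, and suits a spinning disk because the alpha cells, which express SSTR2 strongly, lie near the surface of mouse islets.

Let the islets recover for two hours at 37°C, then use about 20 per condition. One mouse covers vehicle, 100 nM octreotide for 5, 15 and 30 minutes, agonist plus an SSTR2 antagonist, and antagonist alone, with some spare. Keep glucose around 3 mM during the assay to limit endogenous somatostatin release. The antagonist-only group will show whether that is raising your baseline.

Fix in 4% paraformaldehyde for 30 minutes, permeabilize with 0.3% Triton, and stain overnight for receptor, glucagon and a membrane marker such as E-cadherin. Use BSA-coated tips and transfer under a dissecting microscope, since islets are easily lost in washes. Mount with spacers and image the outer 20 to 30 µm at 60x in 0.3 to 0.5 µm steps. Score the intracellular receptor fraction blind in about 50 alpha cells per condition, starting with four or five mice as your replicates.

For live kinetics, fluorescent octreotide with an excess unlabeled competitor control is better, although it tracks ligand rather than receptor. If you're after beta cells, look at ciliary SSTR3 using somatostatin-14 instead.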